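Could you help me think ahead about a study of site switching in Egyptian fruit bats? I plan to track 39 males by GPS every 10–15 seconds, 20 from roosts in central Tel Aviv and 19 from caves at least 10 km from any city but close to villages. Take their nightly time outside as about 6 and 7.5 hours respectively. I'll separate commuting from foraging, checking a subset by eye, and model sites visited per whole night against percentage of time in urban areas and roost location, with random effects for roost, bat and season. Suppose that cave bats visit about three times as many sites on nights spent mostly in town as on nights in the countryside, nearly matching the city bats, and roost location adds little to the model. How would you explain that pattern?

My first thought is about what a site count assumes. It suits animals that commute from a home base to discrete patches and stay long enough to register. Fruit bats feeding in trees fit that well, and fixes every 10–15 seconds should resolve their stops. Could buildings scatter the fixes and split one tree into several sites? Errors of roughly tens of metres might add a few, but tripling the count would require most urban sites to be spurious. A consistent site radius larger than that error, plus your checks by eye, makes this unlikely.

Whole-night counts also assume comparable foraging time, so I wonder about the commute. At roughly 25–30 km/h, a round trip of 20–40 km takes about 40–100 minutes. That uses much of the cave bats' extra 1.5 hours, leaving the two groups broadly similar time in town. Within cave bats, a longer commute should reduce the opportunity to visit sites on town nights. For time alone to explain your result, those nights would need about three times as much foraging, which is implausible here.

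I would therefore read the pattern as flexible behaviour that follows where a bat forages, with little sign of a fixed difference between city and cave populations. That is strongest where the same individuals switch more on their town nights. The likeliest explanation is that towns offer many closely spaced, diverse, irrigated trees, making it cheap to move on and rewarding to mix foods. Identifying the visited trees would help distinguish dietary variety from other drivers, such as disturbance or quicker depletion of small trees.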